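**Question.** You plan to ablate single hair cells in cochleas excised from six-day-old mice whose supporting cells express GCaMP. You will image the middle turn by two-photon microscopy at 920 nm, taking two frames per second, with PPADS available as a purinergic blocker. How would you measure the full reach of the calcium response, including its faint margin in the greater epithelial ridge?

**Model answer.** Missing the response between frames is unlikely, since half-second sampling is ample for events lasting many seconds. The difficulty is that a weak signal will be read within material that contributes light itself. A detector sums all contributions, so a varying background gets credited to the target. In NMR of fecal extracts, for example, a broad hump beneath small peaks inflates their apparent concentrations.

Here the faint margin is the small peak and the epithelium supplies the hump, so calcium could seem to travel farther than it does.

Damaged cochlear epithelium can brighten without any indicator, probably because supporting cells shrink. This also lasts about a minute and is reduced by PPADS, so neither timing nor blockade identifies calcium. I would ablate several indicator-negative littermates, matching age, turn, depth, power, gain and lesion size. Using the 30 seconds before ablation as baseline, I would compare ΔF as well as ΔF/F₀, and extend the calcium boundary only as far as brightening follows expressing cells and clearly exceeds the negative response.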